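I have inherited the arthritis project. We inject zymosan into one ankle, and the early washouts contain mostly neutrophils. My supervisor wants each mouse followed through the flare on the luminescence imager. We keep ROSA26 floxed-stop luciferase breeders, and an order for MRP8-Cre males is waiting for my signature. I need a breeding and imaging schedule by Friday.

These pictures arise when luciferin reaches any cell that has expressed Cre, or descends from one that did. My ankle reading will therefore include skin and marrow, and that glow will shift between sessions. A joint full of neutrophils could still look like its partner.

That makes the order premature. In uveitis, MRP8-Cre (S100A8-Cre) can miss a neutrophil-rich eye in a living mouse, whereas the broader LysM-Cre reveals it. The evidence is slim and may not transfer to joints, so I will make LysM my leading candidate and try a few of each.

At baseline and during the flare, I will give luciferin from one batch, wait ten minutes and average four exposures. My score will be (zymosan ankle flux − opposite ankle flux) / head fur flux, all from that session. Fold change alone would count whole-body brightening as arthritis.

I will breed whichever line clearly exceeds baseline and saline controls while intact and follows the cytometry time course. If contrast appears only after dissection, I will suspect masking. With LysM, the neutrophil fraction must come from cytometry.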